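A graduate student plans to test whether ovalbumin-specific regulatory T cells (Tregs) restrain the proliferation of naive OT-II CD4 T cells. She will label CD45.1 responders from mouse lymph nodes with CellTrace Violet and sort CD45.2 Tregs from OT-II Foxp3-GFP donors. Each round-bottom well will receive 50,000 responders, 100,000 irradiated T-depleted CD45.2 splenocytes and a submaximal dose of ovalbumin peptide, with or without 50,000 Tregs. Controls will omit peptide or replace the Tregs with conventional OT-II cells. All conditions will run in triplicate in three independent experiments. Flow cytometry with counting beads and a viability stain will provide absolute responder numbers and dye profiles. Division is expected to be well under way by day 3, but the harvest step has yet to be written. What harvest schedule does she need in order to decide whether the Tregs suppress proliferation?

CellTrace Violet is roughly halved at each division, so every responder carries a record of how often it has divided since the culture began. Proliferation unfolds over time, which makes a time course tempting, but one harvest already reports that accumulated history. The issue is whether anything in this design would make the record misleading.

Unlabelled Tregs or splenocytes could be mistaken for responders that have diluted out their dye. Here they carry CD45.2, so gating on CD45.1 removes them. Tregs might also reduce responder numbers through death, leaving percentages that are hard to interpret. The viability stain and beads address this by letting her read live cell numbers alongside the division peaks. Fewer cells with an unchanged profile would point towards poorer survival, whereas more cells remaining in the early generations would indicate restrained division.

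Could another 50,000 cells inhibit responders simply by competing for peptide, space or nutrients? They could, but the wells with added conventional OT-II cells test for that, and further harvests would not improve the comparison. The wells without peptide show where undivided cells sit.

Timing itself can mislead in two ways. Too early, nothing has divided in any condition. Too late, the dye approaches background and the unsuppressed cultures exhaust their medium, allowing suppressed ones to catch up. Division is expected to be well under way by day 3, which answers the first worry. Naive cells take a day or more to begin dividing and the peptide dose is submaximal, so their peaks should still be countable then, which makes the second unlikely.

A single harvest cannot tell a lasting arrest from a delay. Either would count as restrained proliferation, however, and she has not set out to distinguish them.

We can therefore be quite confident that one harvest is enough. She should collect all conditions together at about 72 hours, using that same time in each of her three experiments.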